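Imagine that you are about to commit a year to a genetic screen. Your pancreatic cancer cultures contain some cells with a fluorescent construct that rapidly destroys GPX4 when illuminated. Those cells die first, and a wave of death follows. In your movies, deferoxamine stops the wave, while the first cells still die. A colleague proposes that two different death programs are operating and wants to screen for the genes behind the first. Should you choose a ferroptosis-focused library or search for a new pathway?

That choice depends on whether the first cells need iron, and your movies have not settled it. Deferoxamine is poor at crossing membranes. It binds iron in the medium and trickles into lysosomes by endocytosis. The first cells probably die using iron already inside them, while the wave also needs iron at the surface. You might suggest pretreating for hours, but even that can leave acutely triggered cells dying as before.

So before ordering any library, ask again with 2,2′-bipyridyl, which passes through membranes. Dissolve 15.6 milligrams per milliliter of DMSO to make 100 mM, and dilute one to a thousand for 100 µM. Your control is 0.1% DMSO. Find out how long cells tolerate the drug in the dark, and trim the dose or movie if necessary. Then add it before illumination and keep it on. Thirty to sixty minutes ahead is a fair starting guess.

Note which cells are fluorescent before you start, because the tag goes when GPX4 does. Graph percent death over time for those cells, graph their neighbors separately, and compare areas under the curves across treatments.

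You need three more controls. Give 3–5 µM ferrostatin-1 before the light, since bipyridyl's effects could involve other metals. Show that chelation leaves GPX4 degradation intact. Finally, use a construct with no degron to see what the light itself kills.

I should warn you that the evidence here is slim, labs do not all agree, and the iron's location is an inference. Check for yourself by running 100 µM deferoxamine in neighboring wells, which also tests the wave's need for extracellular iron.

Now you can choose. If bipyridyl and ferrostatin-1 both rescue the first cells, the ferroptosis library is the sensible investment, and deferoxamine's failure gives you no reason to hunt for a new pathway.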